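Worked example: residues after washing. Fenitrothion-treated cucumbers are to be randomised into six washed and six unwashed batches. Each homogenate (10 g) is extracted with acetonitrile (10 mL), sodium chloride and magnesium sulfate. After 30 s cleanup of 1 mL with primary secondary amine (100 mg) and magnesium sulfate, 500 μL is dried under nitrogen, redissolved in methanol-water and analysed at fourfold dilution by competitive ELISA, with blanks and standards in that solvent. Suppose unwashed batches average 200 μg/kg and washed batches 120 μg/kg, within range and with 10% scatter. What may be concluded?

Following the amounts through, 10 g extracted into 10 mL gives about 200 and 120 ng/mL, or 50 and 30 ng/mL after fourfold dilution. Each millilitre assayed contains the cleaned extract of roughly 0.25 g of cucumber, which your solvent standards lack, so matrix interference deserves a look. However, cucumber is about 95% water with very little fat, partitioning leaves most sugars and proteins behind, and drying removes the acetonitrile. The sorbent offers roughly 100 µmol of amine sites against at most a few tens of micromoles of acids, so it is unlikely to run out.

Any remaining matrix should also be nearly the same in both groups. A shared proportional bias cancels in the ratio, and a shared offset cancels in the difference. Even an offset of 20 µg/kg would only move the true reduction from 40% to about 44%. To create the whole effect, washing would have to remove interference equivalent to 80 µg/kg, which is implausible after this cleanup.

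Loss of fenitrothion during preparation is the other possibility. It can hydrolyse in base, but 30 seconds with the sorbent in largely dried acetonitrile is far too brief for much of that. It also evaporates far more slowly than the solvent, so gentle nitrogen drying, stopped promptly, should cause small and similar losses in both groups.

You may conclude that this wash lowered fenitrothion residues by about 80 µg/kg, or 40%. With 10% scatter and six batches per group, the standard error of the difference is roughly 10 µg/kg, giving a 95% interval of about 60 to 100 µg/kg. About 60% of the residue remains, and the relative reduction is somewhat more secure than the absolute concentrations, which are uncorrected for recovery.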